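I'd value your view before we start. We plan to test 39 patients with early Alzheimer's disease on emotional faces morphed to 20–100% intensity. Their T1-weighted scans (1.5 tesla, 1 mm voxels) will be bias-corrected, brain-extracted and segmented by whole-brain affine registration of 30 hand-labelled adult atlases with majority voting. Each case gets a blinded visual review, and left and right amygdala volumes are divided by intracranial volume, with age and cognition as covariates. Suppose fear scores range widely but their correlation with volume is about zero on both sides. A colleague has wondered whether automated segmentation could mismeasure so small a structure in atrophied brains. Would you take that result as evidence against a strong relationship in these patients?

Let's follow one patient's amygdala through the pipeline. Over years it has lost tissue, and the temporal horn has widened beside it. A few minutes in the scanner change nothing, and 1 mm voxels record its shrunken outline reasonably well. At this point we still have the atrophy we want to measure.

Now 30 atlases arrive, each shifted, rotated, stretched and sheared to fit the whole brain. Our amygdala occupies roughly a thousandth of that brain, so it has almost no say in the fit. Each atlas label keeps its original volume, multiplied by a global scaling factor. Then the atlases vote, without consulting the patient's local intensities. Voting smooths away their individual quirks, but nothing pulls the boundary inward. Had this amygdala lost a quarter of its tissue, it would receive almost the same label, now including some fluid and neighbouring tissue. When we divide by intracranial volume, we remove much of the scaling too, leaving mostly global shrinkage and registration noise.

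Is that enough to matter? If our measure correlated with true volume at, say, 0.2, a true relationship of 0.6 would appear as roughly 0.12. With 39 patients, our interval around zero is roughly ±0.3, so we could not distinguish that from nothing. Such poor tracking is plausible because no step measures the local boundary. Visual review can reject gross misplacement, but it cannot restore the missing variation, and a label can look well placed while being a millimetre too generous.

So we should not take this null as evidence against a strong relationship, because we would expect it either way. Before starting, let's add deformable registration after the affine step, ideally with intensity-weighted label fusion, and check that the volumes track blinded manual tracings across the range of atrophy. We could also simply trace all 39. A near-zero correlation with those volumes would count against a strong relationship.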